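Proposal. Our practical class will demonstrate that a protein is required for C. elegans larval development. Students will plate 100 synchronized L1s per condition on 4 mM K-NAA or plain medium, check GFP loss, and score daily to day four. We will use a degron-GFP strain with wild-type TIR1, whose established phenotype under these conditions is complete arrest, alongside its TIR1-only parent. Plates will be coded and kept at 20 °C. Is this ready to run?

Review. Auxin toxicity is the natural objection, but the parental strain would expose it.

I did pause at the reliance on one inducing agent, since apparently equivalent agents can yield different phenotypes. IAA and K-NAA sometimes do, for reasons unknown and without warning from GFP, so normal growth must be checked on each at 4 mM before a protein is called unnecessary. To mislead, though, that disagreement needs a negative or weak result on the auxin chosen. This strain is already known to arrest fully on K-NAA.

Reproducible arrest on either auxin, with healthy controls, establishes a requirement, and no outcome on IAA could cancel it. Run the class as proposed, with K-NAA and plain plates only, and have students draw their conclusion from the arrested larvae and the normally growing controls.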